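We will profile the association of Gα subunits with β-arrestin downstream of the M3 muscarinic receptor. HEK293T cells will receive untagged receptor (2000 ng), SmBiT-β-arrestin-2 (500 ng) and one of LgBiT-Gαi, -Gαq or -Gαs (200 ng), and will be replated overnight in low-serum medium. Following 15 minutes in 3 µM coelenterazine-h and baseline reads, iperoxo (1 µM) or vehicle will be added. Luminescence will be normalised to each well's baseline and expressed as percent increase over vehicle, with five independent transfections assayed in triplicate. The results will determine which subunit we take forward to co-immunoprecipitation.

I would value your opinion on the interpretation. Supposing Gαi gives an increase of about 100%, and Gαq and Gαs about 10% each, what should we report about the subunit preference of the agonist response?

Let's start with the light, which appears when LgBiT and SmBiT come close enough to complement. More tagged Gα could give more light, but we divide each well by its own baseline, so abundance largely cancels. It could still matter through saturation or high background, but Gαq and Gαs would both need roughly tenfold compression to erase this gap. That is unlikely with matched DNA amounts, and comparable raw baselines would reassure us.

Now suppose there were no selective association. Iperoxo would still bring β-arrestin to the membrane, where it could bump into any tagged Gα. But all three subunits are membrane-anchored, so we would expect broadly similar rises, or perhaps an advantage for Gαq, which M3 normally engages. Crowding could explain the two 10% responses, but is a poor explanation for Gαi alone doubling.

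So we report that M3 stimulation preferentially increases Gαi association with β-arrestin-2 in this assay, by about 100% versus 10% for Gαq and Gαs, and we take Gαi forward to co-immunoprecipitation. These figures describe agonist-induced proximity, so they do not imply tenfold higher affinity or challenge M3's usual signalling through Gαq.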